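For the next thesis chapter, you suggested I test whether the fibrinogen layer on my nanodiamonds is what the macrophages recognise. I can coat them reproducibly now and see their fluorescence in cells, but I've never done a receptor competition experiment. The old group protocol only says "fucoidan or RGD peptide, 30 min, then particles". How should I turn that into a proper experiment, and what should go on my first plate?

Build it around how each competitor changes uptake of coated diamonds compared with bare ones. Fucoidan probes scavenger receptors, while RGD probes a subset of integrins.

On the first plate, test bare and fibrinogen-coated particles against five treatments: vehicle, fucoidan at 100 µg/mL, chondroitin sulfate at the same dose, RGD peptide at 0.5 mM and matched RGE control peptide. Triplicates take 30 wells of a 48-well plate, leaving room for cells alone and viability checks. Put a separate plate at 4 °C to estimate surface binding.

Seed about 75,000 cells per well overnight. Pretreat for 30 minutes in serum-free medium containing calcium and magnesium, which integrins need, then add particles without removing the competitor. Use your lowest clearly detectable dose for one hour, wash three times and measure background-subtracted fluorescence per cell. Check that the bare diamonds stay dispersed, since clumps settle faster. Repeat on three days, normalising each particle to its own vehicle.

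Selective inhibition of coated particles, with inactive controls, supports recognition of the coating, and an albumin coat then tests whether it is specific to fibrinogen. If fucoidan does nothing, titrate towards 2.5 mg/mL on both particles, checking viability. Such doses can raise uptake of some bare polymer particles, though diamonds may differ. If bare uptake rises while coated stays flat, enhancement may be masking blockade, so check by knocking down scavenger receptor A1. If RGD does nothing, try a blocking CD11b antibody at 10 to 20 µg/mL against its isotype, because Mac-1 recognises fibrinogen largely independently of RGD. I'd order that antibody now.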